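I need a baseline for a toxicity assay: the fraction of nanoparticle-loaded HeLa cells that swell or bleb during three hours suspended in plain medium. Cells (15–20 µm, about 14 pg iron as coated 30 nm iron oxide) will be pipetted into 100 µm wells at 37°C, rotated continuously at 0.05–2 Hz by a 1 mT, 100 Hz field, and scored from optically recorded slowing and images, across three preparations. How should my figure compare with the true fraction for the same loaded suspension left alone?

The comparison is with the same loaded cells in suspension, so any harm from nanoparticle uptake, detachment or lack of anchorage belongs in both fractions. Only something added by the measurement, or an error in scoring, can separate them.

Mechanical stress is the first candidate. For a sphere turning in medium, surface shear is about three times the viscosity multiplied by the angular speed. At 2 Hz this is roughly 0.03 Pa, and it is lower still at slower rotation. Acute shear injury generally requires stresses of around a pascal or more, so there is a wide margin even allowing for contact with the well floor. Transferring the cells with an ordinary pipette adds only brief handling of the kind they routinely tolerate.

Magnetic heating is the second. Iron oxide hyperthermia uses frequencies about a thousand times higher and fields at least ten times stronger. At 100 Hz and 1 mT, 14 pg of iron dissipates a negligible amount of heat, which the surrounding water removes almost immediately.

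The third is that slowing need not mean injury. A healthy cell can drag on the floor or begin to attach during three hours, which would inflate a count based on period alone. Here the images provide a direct check, since sticking or spreading can be distinguished from swelling and blebbing. Small, transient blebs might be missed, but that should matter little when the same morphological threshold defines both fractions.

The measured figure should therefore be close to the true fraction for the undisturbed loaded suspension, with no substantial bias expected from rotation or the field. Counting slowed cells as positive when the images confirm swelling or blebbing gives a suitable baseline for the toxicity assay, with uncertainty arising mainly from the number of cells scored and variation among the three preparations.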